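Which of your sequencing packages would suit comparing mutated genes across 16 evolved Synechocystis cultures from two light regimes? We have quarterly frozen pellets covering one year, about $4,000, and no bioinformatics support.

I don't sell sequencing packages, but the service to ask providers for is whole-population Illumina resequencing, with paired 150 base reads at about 100 to 150x and variant calling included. The genome is roughly 4 Mb with plasmids, so that means around 0.6 Gb per sample, or more if the cultures carry other bacteria.

I'd sequence all 16 final pellets plus your ancestor, which is essential because lab strains differ from the reference. At roughly $100 to $200 per sample, expect $1,700 to $3,400, though extraction and analysis may be extra. SeqCenter, Novogene and your university core are worth asking for quotes. Spend any remainder on midpoint samples, split equally between regimes. All 64 pellets would probably exceed your budget, and endpoints answer your main question.

Ask for breseq in polymorphism mode or an equivalent, with ancestral variants removed, a spreadsheet of genes and mutation frequencies, and the raw reads. Standard clone analysis can miss mutations in mixed cultures, especially as Synechocystis carries multiple chromosome copies. You can then count how many cultures in each regime have each gene mutated above 10%. If analysis costs too much, breseq runs free on Galaxy.

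Synechocystis is hard to lyse, so test a bead beating extraction on spare cells first and keep part of every pellet.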